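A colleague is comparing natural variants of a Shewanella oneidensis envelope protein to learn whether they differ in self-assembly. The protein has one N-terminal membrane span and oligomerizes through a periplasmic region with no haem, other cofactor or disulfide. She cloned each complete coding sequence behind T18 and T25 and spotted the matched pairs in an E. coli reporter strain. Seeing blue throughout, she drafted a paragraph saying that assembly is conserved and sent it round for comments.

These plates cannot yet support that paragraph. A fusion held in the membrane is good for detecting an interaction, but it can give full colour even when a variant binds much less well. The comparison should be repeated with the anchor removed and the domain intentionally left in the cytoplasm.

She should begin each insert where the membrane span meets the periplasm and continue to the end of the protein, preserving any helices close to the membrane. The tail and virtually all of the span are discarded, and no signal peptide is added. T18 and T25 take the anchor's place at the N-terminus, with the same variant in both plasmids.

The reference domain must first prove strongly positive against empty vectors. She can then spot the variants beside it, starting with 100 µM IPTG, 40 µg/mL X-gal and overnight growth at 30°C. Any white spot calls for an immunoblot, since proteolysis also abolishes colour. Her original constructs remain useful for comparison and for testing membrane partners, but they do not outvote the soluble ones.

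This design has only qualitative backing from a single protein, so she should confirm a few weakened and unchanged variants by crosslinking the complete protein in cells. That means adding one interface cysteine, within roughly 8 Å of its partner's, to an otherwise cysteine-free protein, and making a more distant substitution as a negative control. After checking that these retain their phenotypes, she should incubate cells on ice with 200 µM bismaleimidoethane for 15 minutes, quench, and compare dimer bands with the reference. A fainter band indicates either dissociation or a different conformation.

Crosslinking becomes her main assay if the reference domain gives no colour or the span turns out to drive assembly. Whether the variants differ in function is a separate measurement.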